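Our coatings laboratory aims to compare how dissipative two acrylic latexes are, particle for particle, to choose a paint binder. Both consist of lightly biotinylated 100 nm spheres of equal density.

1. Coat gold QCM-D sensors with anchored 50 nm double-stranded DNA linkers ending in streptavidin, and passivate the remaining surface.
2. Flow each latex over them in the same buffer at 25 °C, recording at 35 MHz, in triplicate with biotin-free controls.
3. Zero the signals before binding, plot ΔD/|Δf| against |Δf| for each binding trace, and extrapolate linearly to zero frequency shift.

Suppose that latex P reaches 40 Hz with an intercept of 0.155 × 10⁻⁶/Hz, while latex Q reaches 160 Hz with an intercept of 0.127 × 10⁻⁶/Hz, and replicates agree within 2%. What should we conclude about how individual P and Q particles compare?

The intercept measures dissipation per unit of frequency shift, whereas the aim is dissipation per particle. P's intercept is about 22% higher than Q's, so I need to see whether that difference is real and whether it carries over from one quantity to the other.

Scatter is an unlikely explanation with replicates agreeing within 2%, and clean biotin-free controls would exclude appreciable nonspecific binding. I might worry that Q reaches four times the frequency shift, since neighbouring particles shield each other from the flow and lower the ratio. Does a straight extrapolation remove that effect? It does only if the ratio falls linearly, and nothing here shows that. These spheres are held out in the liquid, where each disturbs the flow well beyond its own surface, so shielding could begin at sparse coverage and add less with each later arrival. The ratio would then drop steeply before flattening. A line fitted over 160 Hz would be dominated by the flatter part and meet the axis lower than one fitted over 40 Hz, even for identical particles. That is the direction of the gap, and replicates would repeat the bias.

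Converting the intercepts to dissipation per particle is therefore premature, since neither may describe an isolated sphere. I would conclude that no difference between individual P and Q particles has been established. I would overlay the existing traces and compare ΔD at the same |Δf| within the first 40 Hz, leaving out the noisy start. With size, density and linker matched, that compares roughly equal numbers of particles. If the curves coincide, this measurement gives no reason to prefer either binder.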